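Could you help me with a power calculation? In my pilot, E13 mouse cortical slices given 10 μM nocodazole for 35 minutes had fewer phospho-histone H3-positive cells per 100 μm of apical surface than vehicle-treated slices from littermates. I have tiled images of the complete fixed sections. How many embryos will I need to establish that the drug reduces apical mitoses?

Densities like yours arise from a count and a length, and nocodazole can change both. As the wall thins, its apical surface may lengthen by 20–30%, cutting density by roughly a fifth. You could be powering a study to detect stretching.

Not every lab sees this, so check your tiled images. Trace apical length between matched landmarks, calculate s = treated length / control length, and multiply each treated density by s. Base your sample size on the corrected difference and its variability, including uncertainty in s. You may need many more embryos.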